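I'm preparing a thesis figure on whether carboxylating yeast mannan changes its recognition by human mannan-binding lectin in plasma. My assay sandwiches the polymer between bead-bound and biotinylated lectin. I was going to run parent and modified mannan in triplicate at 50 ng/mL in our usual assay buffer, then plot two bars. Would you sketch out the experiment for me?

Replace the bars with dilution curves reaching below saturation, at physiological calcium and at 5, 30 and 100 mM calcium chloride. Give each condition its own blanks and keep it constant through capture, washes and detection. Two bars would miss that the modified mannan's deficit depends on buffer: above 5 mM, at either higher level, it recovers partly while the parent's signal holds steady. The mechanism is unresolved, so better agreement doesn't mean a better measurement. Show the entire series, but rest your plasma claim on the physiological curves, whose gap you cannot assume beforehand.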